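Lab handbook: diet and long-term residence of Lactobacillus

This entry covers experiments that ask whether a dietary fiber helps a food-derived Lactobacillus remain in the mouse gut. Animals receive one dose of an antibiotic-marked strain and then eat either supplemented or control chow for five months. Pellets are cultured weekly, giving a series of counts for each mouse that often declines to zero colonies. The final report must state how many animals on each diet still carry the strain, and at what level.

Counting mice with blank plates as cleared can understate carriage and make a difference in shedding look like a difference in residence. A strain unseen in feces for two to three months can survive internally, sometimes one or two orders of magnitude above the fecal detection limit. Base the report on gut contents.

1. Keep every mouse until the common endpoint. This matters most, because fecal-negative animals are the ones whose status is unknown.
2. Take a pellet just before necropsy, so that shedding and carriage are measured on the same day.
3. Collect contents from the proximal small intestine, ileum, cecum and colon into separate tubes, using clean tools for each. Pooling or carryover would obscure a population confined to one region.
4. Weigh, homogenize, dilute and plate each sample on the selective agar used for pellets, so that counts are comparable.
5. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Repeat with one colony to find each detection limit, because a nearly empty segment gives a less sensitive test.
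6. Compare diets within each segment, giving loads and the fraction of mice positive, since an effect may be regional. For several small groups, use Kruskal–Wallis and Dunn's tests. A nonsignificant difference does not establish equivalence.
7. Pair each animal's pellet and segment counts. Confirm colony identity where they disagree, because other bacteria may grow on the agar. If resistance is on a plasmid, check for its loss with a chromosomal marker.
8. Report shedding duration, load and distribution separately, as they can diverge. Call confirmed internal positives with negative pellets "carriage without detectable shedding." Describe wholly negative results as undetected at those sites and limits.

The evidence for hidden carriage comes from one enterobacterial background, and its cause is unsettled. Step 7 shows whether it occurs with our strain. If only pellets are available, restrict conclusions to detectable shedding.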